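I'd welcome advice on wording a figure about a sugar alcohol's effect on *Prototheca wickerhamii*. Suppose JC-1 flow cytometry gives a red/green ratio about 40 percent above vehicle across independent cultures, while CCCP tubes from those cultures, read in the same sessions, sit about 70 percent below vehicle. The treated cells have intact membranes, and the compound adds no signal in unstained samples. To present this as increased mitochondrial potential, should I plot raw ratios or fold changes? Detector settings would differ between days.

Use fold changes, and your interpretation would stand. This species deserves a look at the controls because, in one strain and protocol, CCCP can move JC-1 toward apparent hyperpolarization. When that happens, or the control is flat or missing, a raised ratio gives no direction. Your CCCP tubes clearly lower the ratio in the same cells and sessions, and you have covered cell integrity and compound fluorescence. You can read the dye in the ordinary way.

Raw ratios depend on detector settings, so pooling them would mix instrument differences with biology. Take the median per-cell red/green ratio for each tube and divide it by the vehicle median from that session. Plot one point per independent culture, with vehicle at 1, the treatment near 1.4 and CCCP near 0.3. For statistics, compare log ratios paired by culture, and put the raw values in a supplement.

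Keep the 40 percent attached to fluorescence, since the ratio is not proportional to voltage. Show the fold changes with the CCCP control, and state that the treatment hyperpolarized the mitochondria.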